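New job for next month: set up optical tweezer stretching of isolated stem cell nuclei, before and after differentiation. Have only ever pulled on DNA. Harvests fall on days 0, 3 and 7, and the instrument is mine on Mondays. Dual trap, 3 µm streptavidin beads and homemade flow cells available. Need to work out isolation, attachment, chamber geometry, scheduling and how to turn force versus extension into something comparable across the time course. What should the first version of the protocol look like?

I'd stagger differentiation so all three ages are measured fresh each Monday, starting day 7 the previous Monday and day 3 on Friday. Nuclei frozen in glycerol can stay shrunken and may seem stiffer, so if you must freeze, treat all ages alike and check size and stiffness against fresh ones.

1. Dounce in cold hypotonic buffer, spin at 500 g for 5 minutes, and resuspend in buffered 140 mM KCl with 2 mM MgCl₂.
2. Coat beads with biotinylated wheat germ agglutinin and wash. If attachment fails, biotinylate the nuclei instead.
3. Use BSA-blocked chambers 100 µm deep. Press beads onto opposite sides and lift 20 µm.
4. Calibrate at that height, then cycle to 100 pN at 50 nm/s, expecting submicron extensions.
5. Subtract trap displacements and compare force versus strain slopes for about 10 nuclei per age across three differentiations.

Pilot day 7 first. If those nuclei barely stretch, switch to micropipette aspiration or AFM.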